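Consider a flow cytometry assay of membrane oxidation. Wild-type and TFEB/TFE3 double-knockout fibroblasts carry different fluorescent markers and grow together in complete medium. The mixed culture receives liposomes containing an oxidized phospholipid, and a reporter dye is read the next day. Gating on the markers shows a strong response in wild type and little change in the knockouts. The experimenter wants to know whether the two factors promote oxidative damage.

Calling the knockouts resistant could mistake failed delivery for protection. Sharing a well does not guarantee equal intake: even fed knockouts can accumulate less dextran and gain no detectable cholesterol from liposomes. Laboratories disagree about this deficit, so test your own pair first.

Run several doses and times, then wash, sort and measure the phospholipid by mass spectrometry. Load is treated content minus vehicle content, each per milligram of protein. Treat the lines separately at concentrations giving equal loads, and repeat the cytometry. A remaining difference supports a role after uptake.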